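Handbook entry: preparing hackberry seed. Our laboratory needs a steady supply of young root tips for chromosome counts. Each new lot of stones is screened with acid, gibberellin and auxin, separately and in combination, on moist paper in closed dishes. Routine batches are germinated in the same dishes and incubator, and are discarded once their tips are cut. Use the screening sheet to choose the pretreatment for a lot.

A germination ranking belongs to the conditions that produced it. Dish winners can lose to unpromising combinations once seed goes into irrigated soil, but our batches stay in dishes, so the screen applies directly.

1. Divide the stones giving usable roots by the stones plated for each treatment, because roots are our product.
2. Compare these proportions with a binomial model, since small gaps may be chance.
3. Adopt the leader, even if it is gibberellin alone. Skip soil testing, which would measure conditions these seeds never meet.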